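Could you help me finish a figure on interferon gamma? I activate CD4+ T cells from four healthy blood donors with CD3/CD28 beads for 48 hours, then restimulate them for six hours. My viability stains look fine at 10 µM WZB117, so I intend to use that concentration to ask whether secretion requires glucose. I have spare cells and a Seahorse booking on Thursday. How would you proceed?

Use Thursday to titrate the drug against respiration and glycolysis together. In activated human CD4+ cells, WZB117 can lower oxygen consumption rate (OCR) from 1 µM, yet fully blocks glycolysis only near 100 µM. At 10 µM, living cells could be respiring poorly while still using glucose, and you might blame the wrong pathway.

1. Plate each donor's cells in glucose-free flux medium with glutamine. Record baseline OCR and extracellular acidification rate (ECAR).
2. Inject vehicle or 1, 5, 12.5, 25, 50 or 100 µM drug into separate wells, and follow them for about 25 minutes. This is the decisive interval, because an OCR drop without glucose cannot come from blocking its import.
3. Add glucose to 1 g/L, followed by 2-deoxyglucose to 4.5 g/L to verify that the acidification is glycolytic. Compare wells at matching times, since glucose itself lowers OCR.
4. Calculate glycolytic inhibition as 1 − ΔECAR(drug)/ΔECAR(vehicle), using the rise after glucose. For retained respiration, divide OCR just before glucose by baseline OCR, then divide by that ratio for vehicle.
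5. Keep a dose only if glycolysis is strongly inhibited while respiration and viability remain within vehicle variation across donors. Recheck it after six hours in your restimulation medium, where serum and glucose may change potency.

Most likely, no dose will pass. In that case, describe WZB117 as inhibiting both pathways, and build the figure on glucose withdrawal and add-back or on galactose substitution. Any alternative drug needs the same screen. Also dose a respiratory inhibitor to match the OCR drop and see whether it reproduces any interferon loss.

These concentrations rest on limited evidence from brief, serum-free assays, and findings differ between labs. Neither direct mitochondrial inhibition nor its effect on cytokines is established, so let your own plate tell you how large the problem is.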